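Where does an effect go when a model forbids it? I've been reading about polymer films that flatten on nonstick coatings, partly by sliding. Set the sliding to zero, and the fit explains the speed by making a thin film severalfold less viscous than it is, while still matching its shape.

Brain perfusion MRI has a similar trouble. The usual model allows no signal from cerebrospinal fluid, although labelled water gets there, so nearby grey matter is credited with extra blood flow. In both, a false zero corrupts whatever remains adjustable.

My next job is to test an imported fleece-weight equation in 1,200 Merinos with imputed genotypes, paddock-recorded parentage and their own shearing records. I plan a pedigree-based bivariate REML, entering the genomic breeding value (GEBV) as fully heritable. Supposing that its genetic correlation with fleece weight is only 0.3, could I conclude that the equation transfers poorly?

"Fully heritable" is another imposed zero, so anything it excludes must land elsewhere. Imputation and parentage errors are my sliding, and genetic variance is my viscosity. In cattle, GEBV heritability can be as low as 0.4, probably partly through such errors. In sheep I can only suspect it. At 0.5, independent noise should make a true 0.42 look like 0.3, although an omitted positive residual covariance would push upward.

So I couldn't yet blame the equation. I'll fit the GEBV alone, and check parentage, sample identity and imputation if its heritability is clearly below one. Then I'll estimate both residual variances in the joint model, plus their covariance, since these sheep have both observations.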